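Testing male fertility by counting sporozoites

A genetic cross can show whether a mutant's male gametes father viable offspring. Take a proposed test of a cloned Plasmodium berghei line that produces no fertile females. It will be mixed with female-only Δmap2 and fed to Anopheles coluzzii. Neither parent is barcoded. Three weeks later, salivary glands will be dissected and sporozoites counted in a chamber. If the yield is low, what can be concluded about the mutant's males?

Yield depends on both parents, so a low count cannot simply be charged to the male. In pooled P. berghei knockouts crossed to male-only Δnek4 in A. coluzzii, the Δmap2 donor barcode drops beneath its expected half of reads and varies widely in oocysts and sporozoites, while remaining stable in mouse blood. Whether unbarcoded crosses suffer a matching loss of yield is an open question. If they do, fertile males could look defective.

Include a parallel cross to female-only Δhap2, the donor that supports a working pooled screen. Begin on a small scale, with replicate feeds, matched parasitemias and mixing ratios, and one batch of mosquitoes. Count oocysts on day 12 and sporozoites per mosquito on day 21.

Good yields with Δhap2 alongside poor yields with Δmap2 show that the males can father sporozoites, and point to the Δmap2 cross as the difficulty. Poor yields with both make a male defect more plausible, provided that the feeds were otherwise sound. Where the two crosses disagree in this way, continue the work with Δhap2.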